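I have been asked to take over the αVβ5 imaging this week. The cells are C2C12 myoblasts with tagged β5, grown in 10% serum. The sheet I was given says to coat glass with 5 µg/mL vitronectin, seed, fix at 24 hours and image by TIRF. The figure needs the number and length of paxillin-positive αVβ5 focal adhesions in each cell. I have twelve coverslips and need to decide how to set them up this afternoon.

Images like these arise as cells engage vitronectin through αVβ5, forming focal adhesions within a day and large networks only after roughly ten days. That delay matters when someone needs networks quickly, in which case I would use fibrillar collagen I and identify them by integrin and stonin1. My figure concerns paxillin-positive focal adhesions, which should already be present at 24 hours. I will therefore coat with vitronectin as written, fix tomorrow, segment the adhesions containing both β5 and paxillin, and record their number and length per cell.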